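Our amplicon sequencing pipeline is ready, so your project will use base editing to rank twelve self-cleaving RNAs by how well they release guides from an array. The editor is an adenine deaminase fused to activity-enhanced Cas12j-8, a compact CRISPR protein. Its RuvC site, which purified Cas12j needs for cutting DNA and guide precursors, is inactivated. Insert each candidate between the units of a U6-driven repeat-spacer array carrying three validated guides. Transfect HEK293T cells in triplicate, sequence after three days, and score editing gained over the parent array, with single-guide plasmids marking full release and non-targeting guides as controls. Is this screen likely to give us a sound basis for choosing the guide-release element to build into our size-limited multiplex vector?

Sequencing will report the fraction of edited alleles at three targets, and each candidate's score is its gain over the parent array. Reading that gain as guide release assumes that the parent edits poorly because its guides remain joined together.

The reason to expect this is that the inactivated RuvC site cannot process precursors. But that requirement describes purified protein, and a HEK293T cell contains many ribonucleases. Cas12j can still bind a repeat and shelter the adjoining spacer while host enzymes cut exposed RNA, which could leave usable guides. It may also tolerate a guide with extra RNA attached, since base editing needs target binding and strand opening without cutting by RuvC. Edits accumulate for three days, so even inefficient guide supply could bring the parent close to the single guides. If, for illustration, the parent gave 36% and single guides 40%, twelve candidates would be competing within four points, comparable to transfection scatter. The winner would be largely noise, and would take up vector space for nothing.

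Ribozyme remnants or misfolding could also lower editing despite good cleavage. That blurs a ranking of cleavage itself, but such candidates deserve to lose when the aim is a working vector. Differences in target editability do not worry me either, because the guides are validated and each has its own single-guide reference. Read sampling is minor too, since ten thousand reads give a standard error of at most half a point.

I would not yet count on this screen to choose the element. I think there is a substantial risk, though no certainty, that the parent already works about as well as released guides, and the planned controls would reveal that only after all twelve constructs were built. I would first compare the parent with the three single-guide plasmids at matched doses, and build the panel only if the gap clearly exceeds replicate variation. If it does not, the plain array is the one to put in the vector.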